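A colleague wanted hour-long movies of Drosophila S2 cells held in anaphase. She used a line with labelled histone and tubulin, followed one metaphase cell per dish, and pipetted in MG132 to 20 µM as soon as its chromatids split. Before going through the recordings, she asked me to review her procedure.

I told her to expect ordinary mitotic exits. Her timing suits human U2OS or RPE1 cells, but in S2 cells the drug acts so slowly that cyclin B is gone first. Since nobody can predict separation far enough ahead, she should mark many metaphases, dose them together and image each every five minutes for at least two hours. The cells to keep enter anaphase about 30–60 minutes after addition and remain condensed. That interval rests on few cells, so she should check it against each cell's fate in her next session.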